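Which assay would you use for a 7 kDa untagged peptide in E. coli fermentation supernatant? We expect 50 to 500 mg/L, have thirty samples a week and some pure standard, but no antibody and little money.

I'd use reversed-phase HPLC with UV detection, assuming you can get time on an instrument. Your range is comfortably measurable, it needs no antibody, and thirty samples plus standards fit into one overnight run. The main cost is a column.

Here is where I'd start:

- Use a 300 Å C18 or C8 column, 4.6 × 150 mm, with a guard, at 1 mL/min and 40 °C.
- Run 10 to 60% acetonitrile in water over 20 minutes, with 0.1% TFA in both solvents, then wash and re-equilibrate. Flatten the gradient around your peak once you've found it.
- Inject 20 µL and detect at 214 nm, which works even without aromatic residues.
- Spin out the cells promptly, acidify to about 0.5% TFA, chill and spin again. This slows proteolysis and removes some host protein, but check that your peptide stays soluble.
- Calibrate with six standards from 25 to 600 mg/L, treated like the samples.

Before trusting the numbers, run supernatant from a non-producing culture to check that nothing elutes under your peak. Then spike it with standard before acidification and look for roughly 90 to 110% recovery. If recovery is poor, try low-binding tubes or skip the acid step and just filter through a low-binding membrane. If your strain has a weakened outer membrane, as with strong Lpp knockdown, also check that HPLC matches the gel below on untreated fermenter supernatant heated in SDS buffer, since shed vesicles may hide peptide from HPLC even when spikes recover well. One LC-MS run at a core facility is worth paying for, since clipped forms can coelute.

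Without an HPLC, use 16% Tricine SDS-PAGE with Coomassie and densitometry. Loading 10 µL gives you 0.5 to 5 µg, so run four or five standards on each gel and dilute the strongest samples. Fix and stain promptly, as small peptides can wash out. Expect errors of around 20%, which is adequate for spotting large differences. Routine LC-MS only earns its cost if you can't resolve the peak, and Bradford or BCA would mostly measure background.

To stretch your standard, freeze single-use aliquots and use a well-measured batch of supernatant as the everyday control.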